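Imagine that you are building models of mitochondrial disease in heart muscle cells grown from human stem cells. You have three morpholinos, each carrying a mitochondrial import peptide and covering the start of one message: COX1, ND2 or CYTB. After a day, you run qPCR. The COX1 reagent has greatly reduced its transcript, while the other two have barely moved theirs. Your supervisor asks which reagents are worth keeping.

Keep all three for now, because RNA abundance cannot rank them. If you think in terms of RNA interference, you will discard two that may work. If you remember that morpholinos don't cleave, you may discard the COX1 reagent as toxic.

Yet a COX1 translation blocker can itself bring that message down sharply and early in cultured human cells. Other transcripts need not follow, and isolated mitochondria don't show the loss.

So measure synthesis directly. Stop cytosolic ribosomes with emetine, label new mitochondrial proteins, and keep each reagent that selectively suppresses its own product. Then follow each RNA from a few hours to 72, against nuclear and untargeted mitochondrial references, judging specificity within the first 48. Check mitochondrial DNA as well.

Include a morpholino that binds about 200 nucleotides in. For COX1, it should spare both translation and message, which is why we suspect impaired translation drives the loss. But results are mixed: with ribosome inhibitors, different labs see this RNA fall, rise or stay put, without explanation. Find out what your heart cells do.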